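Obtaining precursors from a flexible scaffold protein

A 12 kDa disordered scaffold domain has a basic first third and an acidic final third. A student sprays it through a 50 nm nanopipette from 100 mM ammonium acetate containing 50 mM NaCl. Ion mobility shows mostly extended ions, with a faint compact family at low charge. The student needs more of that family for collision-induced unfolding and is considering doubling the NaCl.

The student should remove the NaCl and reduce the ammonium acetate to about 20 mM. Salt screens the attraction that draws oppositely charged regions together, so the chain expands and produces extended ions of higher charge. Sodium adducts barely offset this. Volatile ions also contribute to ionic strength, I = ½Σcᵢzᵢ², calculated from each ion's concentration and charge. The change lowers I from 150 to 20 mM. Because the supporting evidence is limited to one protein, confirm the enrichment across all charge states before isolating an intense, compact, low-charge precursor.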